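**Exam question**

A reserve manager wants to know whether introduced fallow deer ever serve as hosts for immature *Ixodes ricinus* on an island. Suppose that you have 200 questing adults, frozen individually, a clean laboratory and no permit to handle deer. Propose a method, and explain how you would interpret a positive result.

**Model answer**

Any molecular approach relies on a remnant, and remnants can be misdated because they outlast what produced them. A hair bundle in cultured ear tissue, for example, can remain after its cell has died and be counted as a survivor.

In ticks, larval host DNA can persist through two molts, sometimes without detectable nymphal host DNA. Deer that fed a larva could then be said to have fed a nymph. The evidence is mixed, and a claim about one stage would require checking it.

The manager's question, however, covers both stages, so either origin gives the same answer. I would extract each adult and run a validated fallow deer PCR with ordinary controls. A confirmed positive shows that the deer feed immature ticks. Negatives wouldn't exclude this, because meals often go undetected.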